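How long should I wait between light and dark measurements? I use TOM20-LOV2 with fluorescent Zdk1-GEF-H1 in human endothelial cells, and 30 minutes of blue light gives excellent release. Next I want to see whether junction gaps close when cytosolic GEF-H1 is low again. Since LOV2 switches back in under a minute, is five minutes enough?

No waiting time guarantees it. That anchor tends to clump, which can leave GEF-H1 cytosolic after LOV2 has reset. Unless a full-length pilot shows complete recapture, put moxBFP with flanking coiled-coil linkers between TOM20 and LOV2. Image at least double your target, since roughly half may still fail, although that estimate comes from just one cell line. Allow about half an hour of darkness, then calculate what fraction of each cell's bleach-corrected cytosolic rise has disappeared. Score gaps only where that fraction nears one and mitochondria regain signal, and report your exclusions.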